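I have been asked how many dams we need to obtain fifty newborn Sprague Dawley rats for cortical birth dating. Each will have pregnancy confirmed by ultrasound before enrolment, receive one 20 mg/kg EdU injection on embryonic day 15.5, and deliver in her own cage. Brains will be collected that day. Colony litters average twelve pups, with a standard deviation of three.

The usual worry is that some mated females will not be pregnant, but ultrasound removes those before I count them.

I am also using untreated records to forecast survival after a chemical exposure, which fails if the exposure is strong enough to do harm of its own. Reserpine, meant only to block bacterial drug pumps, does this at its customary dose by slowing the growth of a pig mycoplasma. With EdU, rat litters can shrink above about 25 mg/kg, and the answer then would be to lower the dose.

Ours is 20 mg/kg, given once, with collection at birth. That sits within the 10 to 25 mg/kg range in which neurons label clearly and litters change little, so the colony figures apply.

For roughly 95% assurance, I need 12n − 1.645 × 3 × √n to reach fifty. Five dams give about 49 and six about 60. I will book six and keep the dose as written.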